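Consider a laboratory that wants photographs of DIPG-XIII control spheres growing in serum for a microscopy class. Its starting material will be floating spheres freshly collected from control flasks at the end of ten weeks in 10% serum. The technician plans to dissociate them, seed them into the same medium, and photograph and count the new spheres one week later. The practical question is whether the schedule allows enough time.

The time needed for spheres to appear depends on the culture's history. DIPG-XIII cells meeting serum for the first time attach and undergo two to three weeks of increased death before controls form spheres again. For such cells, a one-week inspection comes too soon, and comparisons with knockouts are normally made at four to five weeks.

Here the starting spheres will already have spent ten weeks in serum. Cells selected in this way re-form spheres within days of being seeded into it again, so a week is sufficient. The purpose is simply to obtain and photograph control spheres, which gives no reason to start over with unexposed stocks.

Seed the dissociated cells, for example at 1 million per T25 flask, and keep any floating cells when changing the medium. To estimate the yield, count ten random fields at low magnification and multiply their average by the flask area divided by the area of one field. The technician should keep the schedule and take the photographs on day seven.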